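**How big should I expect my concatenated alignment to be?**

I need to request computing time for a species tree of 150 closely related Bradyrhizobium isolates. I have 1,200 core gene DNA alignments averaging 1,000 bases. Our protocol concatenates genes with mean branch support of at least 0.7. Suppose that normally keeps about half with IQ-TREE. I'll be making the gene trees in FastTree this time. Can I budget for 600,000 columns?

You can't count on that figure after changing programs. Alignment length is roughly the number of genes times the fraction retained times their mean length, and the fraction depends on who calculates the supports.

FastTree's values can average much higher than IQ-TREE's SH-aLRT among close relatives, lifting retention from around half to around nine tenths. This is known for core genes of Stenotrophomonas and its relatives, and is a possibility for yours. If it happened, you would have nearly 1.1 million columns of almost unfiltered data.

To preserve your selection, use IQ-TREE with ModelFinder, `-fast` and SH-aLRT. Divide each mean internal support by 100, keep genes reaching 0.7, and report the fraction kept with the program and cutoff.

If FastTree is essential, first run 30–50 genes through both and compare them on one scale. Keep 0.7 if decisions match. If only rankings match, an adjusted cutoff may work, but needs verifying on other genes. If rankings diverge substantially, stay with IQ-TREE. Base your computing request on the fraction you actually measure.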